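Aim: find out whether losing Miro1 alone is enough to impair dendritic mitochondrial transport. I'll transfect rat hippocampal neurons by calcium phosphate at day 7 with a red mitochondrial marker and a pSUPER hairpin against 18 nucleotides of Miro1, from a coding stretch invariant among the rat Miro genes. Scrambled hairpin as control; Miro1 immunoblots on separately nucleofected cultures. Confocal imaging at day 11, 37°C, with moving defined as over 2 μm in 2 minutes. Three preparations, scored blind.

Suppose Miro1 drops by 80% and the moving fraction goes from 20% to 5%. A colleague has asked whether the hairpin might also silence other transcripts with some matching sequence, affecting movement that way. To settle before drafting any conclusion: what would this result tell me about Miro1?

The result would show that this hairpin impairs dendritic mitochondrial transport, but it would not show that losing Miro1 alone is enough. The target sequence is invariant among the rat Miro genes, so Miro2 carries the same 18 nucleotides and should be silenced too. I should treat this as a probable double knockdown.

My colleague's concern therefore applies directly. A chance partial match to an unrelated transcript would have to both silence it and happen to affect transport. Here there is a perfect match to a paralogue that is expressed in neurons and also helps couple mitochondria to motors. The fall from 20% to 5% could reflect Miro1 loss alone, or it could occur only because Miro2 is no longer there to compensate. Miro1 may well be the main contributor, but this design cannot distinguish those cases.

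The controls do not help with this. The scrambled hairpin covers transfection and hairpin expression, but targets neither gene. The 80% drop on the blot confirms that Miro1 is silenced in nucleofected cultures and says nothing about whether Miro2 is spared. Even rescue with hairpin-resistant Miro1 would leave the question open, since restoring either of two redundant proteins could restore movement.

I will switch to two independent hairpins against regions unique to Miro1, and confirm in nucleofected cultures that Miro1 falls while Miro2 is preserved, using paralogue-specific qPCR or antibodies. I will then repeat the blinded imaging and include rescue with resistant Miro1 at near-normal levels.

If both specific hairpins reduce movement and rescue restores it, I can conclude that Miro1 loss is sufficient. If movement holds up despite comparable knockdown, I will test Miro2 knockdown alone and in combination. Until then, the draft can say only that a hairpin targeting both Miro genes cut the moving fraction by about three quarters.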